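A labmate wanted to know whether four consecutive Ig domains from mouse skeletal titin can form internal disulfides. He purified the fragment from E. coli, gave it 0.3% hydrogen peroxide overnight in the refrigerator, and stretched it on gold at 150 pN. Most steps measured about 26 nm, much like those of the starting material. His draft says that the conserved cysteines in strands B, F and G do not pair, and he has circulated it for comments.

The steps show that the domains are reduced, but this treatment would probably leave them so even if they could pair. Buried cysteines respond poorly to peroxide by itself, and a few more days would help little.

The experiment needs repeating with 1 mM CuCl₂ added to the 0.3% peroxide, in buffer lacking EDTA and reductant. He should incubate overnight and include a room-temperature tube, because some of his four domains may be reluctant in the cold. A 30–60 minute exposure to 20 mM TCEP on ice will then release the attachment cysteines without opening well-buried bonds. After size exclusion, he should check mass and aggregation for signs of damage.

B–G bonds should give steps near 6 nm and B–F bonds near 10 nm. Their share of all unfolding steps estimates conversion, provided he pulls long and hard enough to open the reduced domains. Delayed steps near 4 or 17 nm are rearrangements and do not count. A positive result would show that the bonds can form, though pairing in muscle may differ.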